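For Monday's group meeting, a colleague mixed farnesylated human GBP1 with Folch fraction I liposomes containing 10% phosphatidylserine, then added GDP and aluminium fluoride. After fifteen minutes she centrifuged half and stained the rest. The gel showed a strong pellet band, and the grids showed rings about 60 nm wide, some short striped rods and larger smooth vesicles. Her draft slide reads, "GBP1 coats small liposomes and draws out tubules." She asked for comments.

Activated farnesylated GBP1 forms rings, rods and a pellet even when no lipid is present. Its free polymers look like hubbed discs about 59 nm wide from above, and like tubes striped every 8 nm or so from the side. Her objects fit that description, and the smooth vesicles are probably uncoated liposomes.

Folch favours this outcome despite its charge, and neither her phosphatidylserine nor PI(4,5)P2 should be expected to change it. The most useful revision is to repeat with brain polar lipid extract and with Folch plus 25% cholesterol, both of which support binding. She should also retain her original mixture, because the evidence is slim and experience elsewhere is mixed.

For each mixture, she should measure FRET from Alexa Fluor 488 near GBP1's C-terminus to 0.5% rhodamine-PE in the membrane. That means exciting at 495 nm, removing the directly excited rhodamine signal, and comparing I590/(I590 + I520) before and after activation. A liposome-free grid will provide reference polymers. The slide can claim coating once the ratio rises and a border roughly 28 nm deep traces the vesicles.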